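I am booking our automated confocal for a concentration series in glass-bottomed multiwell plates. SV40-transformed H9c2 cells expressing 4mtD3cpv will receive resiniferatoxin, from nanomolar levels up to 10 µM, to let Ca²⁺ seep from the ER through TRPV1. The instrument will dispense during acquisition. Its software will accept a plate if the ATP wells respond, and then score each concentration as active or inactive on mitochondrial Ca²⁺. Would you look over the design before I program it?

What catches my eye is that plates pass on a large ATP transient, while wells are scored on a small, slow leak. In these cells, 4mtD3cpv can report ATP and remain flat with resiniferatoxin even as mito-R-GECO1 gives a rising signal. Your software could therefore accept a plate and wrongly call the whole series inactive. Automating the recording does nothing to close that gap.

First, duplicate the series in wells expressing mito-R-GECO1, and use those to look for the slow response. Transfect 48 hours ahead, scaling by growth area from 2 µg of plasmid per well of a six-well plate.

Second, interleave vehicle wells with the same solvent concentration, dispensing times and illumination. The red probe has no ratio to correct for drift. Add wells with a matrix pH sensor across the series too. The extra red signal probably comes from tighter Ca²⁺ binding, with a listed Kd near 0.14 µM versus 0.6 µM, but R-GECO1 also responds to pH.

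Third, image every 5 seconds at room temperature in Ca²⁺-free buffer with 1 mM EGTA, running only as many wells at once as that interval allows. Collect a baseline, dispense the drug and finish with 1 µM ionomycin. Give 100 µM ATP to separate wells.

Fourth, confirm release with an ER sensor. Pretreatment with 10 µM iodoresiniferatoxin blocks most of it, but include the antagonist alone, because it can lower R-GECO1 fluorescence.

Fifth, subtract background, divide each cell's red trace by its own baseline, and subtract the matching vehicle trace. Never rank wells by raw brightness, which depends on expression. Resting comparisons belong to the 4mtD3cpv wells.

Finally, rewrite the scoring rule. Where only the red probe rises, score Ca²⁺ uptake if pH cannot explain the rise or a mitochondrial Ca²⁺ uniporter blocker removes it. Reserve "no detectable transfer" for concentrations at which ER release is verified and both probes stay flat.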